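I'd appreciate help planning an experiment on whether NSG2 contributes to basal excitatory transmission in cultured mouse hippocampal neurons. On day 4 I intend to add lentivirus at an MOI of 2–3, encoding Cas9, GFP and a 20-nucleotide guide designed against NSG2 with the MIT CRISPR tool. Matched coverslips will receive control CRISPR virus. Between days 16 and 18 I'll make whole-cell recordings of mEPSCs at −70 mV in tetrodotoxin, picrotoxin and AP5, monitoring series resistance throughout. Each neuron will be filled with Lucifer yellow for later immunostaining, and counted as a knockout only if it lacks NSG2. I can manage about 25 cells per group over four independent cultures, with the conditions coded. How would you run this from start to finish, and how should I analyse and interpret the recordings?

Your guide could in principle also cut NSG1, but that needs a near-identical target beside a PAM. The genes are well diverged and the design tool screens for such matches, so this is unlikely. A quick alignment will check it.

Next, a cut can repair in frame, and existing protein must decay. Twelve days should be ample for turnover, and your staining excludes cells that retain NSG2. Because dialysis or pipette withdrawal could weaken staining, process recorded controls identically and confirm that they remain positive.

The currents also depend on the presynaptic cells. Your MOI nominally transduces roughly 85–95% of cells, so most inputs will be edited too. This limits claims about where NSG2 acts, but still answers whether it contributes.

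I would run the plan as written. Infect sister coverslips, interleave coded recordings from GFP-positive pyramidal neurons, allow a few minutes after break-in, and collect about five minutes each. Preset limits such as series resistance below 25 MΩ and drift below 20%. Withdraw gently, fix promptly, stain NSG2 in far red, and identify filled cells with anti-Lucifer yellow, since the dye overlaps GFP. Classify cells before decoding, recording extras to cover losses. Detect events with one threshold, then compare per-cell amplitude, frequency and kinetics with culture as a blocking factor. Lower amplitude would suggest fewer AMPA receptors per synapse. Lower frequency would suggest fewer functional synapses or reduced release, provided events haven't simply shrunk below threshold. Either supports a contribution from NSG2, which guide-resistant rescue would strengthen, while a null result would exclude only fairly large effects.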